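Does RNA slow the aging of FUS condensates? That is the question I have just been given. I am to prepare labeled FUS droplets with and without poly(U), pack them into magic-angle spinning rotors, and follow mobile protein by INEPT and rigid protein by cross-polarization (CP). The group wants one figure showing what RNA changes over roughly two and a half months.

My first instinct is to fit one conversion rate per rotor, with INEPT losing what CP gains. That fails for a FUS fragment made of the low-complexity domain and first arginine-glycine-rich region. There, solid appears within hours of packing and spinning, yet INEPT grows and sharpens over weeks, and can continue after CP settles. Reports from different labs do not all match, and RNA may change things, so I must leave room for a rise and check both conditions. Otherwise I could mistake a strong mobile signal for protection by RNA.

The main decision is therefore to fit CP and INEPT independently in each rotor. I will not pin CP to zero at packing or use the first days to predict the later weeks. Without calibration, I will not turn either signal into a percentage of protein.

I will freeze an aliquot of each preparation, then alternate the two experiments from packing until 48 hours and return at 37 and 73 days. Measurements will be at 278 K with 17 kHz spinning, with storage at room temperature. Settings stay fixed, an intensity reference goes with every session, and I will weigh the rotors each time in case they dry. I need peak areas, as heights increase with narrowing alone. CP gets a session uncertainty near 10%, and repeat setups will give me one for INEPT.

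At five weeks I will look back at the fresh and two-day spectra. Where INEPT shows no increase beyond error, I simply fit what it does. Where it increases, I will finish the time course, then put the rotor contents and frozen aliquot side by side on a peptide-resolving gel. New small bands would make degradation a candidate, and I would redo that condition with sterile handling and protease inhibitors. If the protein is whole and the weight unchanged, I will record the increase as an aging feature of that sample without naming a mechanism.

The figure will have two panels, and any claim that RNA delays solid formation will rest on the CP panel.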